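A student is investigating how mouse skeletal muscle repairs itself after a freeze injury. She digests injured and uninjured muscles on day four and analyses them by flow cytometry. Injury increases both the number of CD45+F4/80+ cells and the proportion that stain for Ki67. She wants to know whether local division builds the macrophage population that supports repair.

Question 1. Why do her results not yet establish macrophage division?

Answer. Monocyte-derived dendritic cells can share the F4/80+ gate, so incoming macrophages could raise the count while dendritic cells raise Ki67. Transcripts suggest this happens in cold-exposed brown fat. Muscle needs its own test, because macrophages do proliferate in some settings.

Question 2. What should she measure next?

Answer. After discarding eosinophil and monocyte events, she should separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells. She should count each per muscle and measure its labelling after two hours of EdU. Her hypothesis gains support only if injury increases labelling among the macrophages alone.

Question 3. Suppose dendritic cells formed 10% of the gate and half were cycling, while 2% of the macrophages making up the rest were cycling. What would she see?

Answer. Summing share times cycling fraction gives (0.10 × 0.50) + (0.90 × 0.02) = 0.068, or 6.8%. Dendritic cells would supply 0.05 / 0.068, nearly three-quarters of the apparent macrophage proliferation.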